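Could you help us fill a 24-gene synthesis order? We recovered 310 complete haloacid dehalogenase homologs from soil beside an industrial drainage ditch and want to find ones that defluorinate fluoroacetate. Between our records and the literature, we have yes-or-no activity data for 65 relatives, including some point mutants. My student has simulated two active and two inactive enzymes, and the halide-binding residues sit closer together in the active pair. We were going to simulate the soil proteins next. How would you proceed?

Train a classifier on the full-length sequences of your 65 assayed enzymes, and let that guide the order. A gap in pocket distances can easily appear among four proteins, but across this family the distances overlap, and filtering on them risks losing real defluorinators. Clade membership is also unreliable. Even an identical active site does not guarantee the activity, because other regions, particularly the C-terminus, contribute.

Put all 375 proteins into one structure-aware alignment without trimming the ends. Remove columns that never vary and one-hot encode the others. If either activity class is poorly represented, assay members of additional clusters first. Fit a random forest of 1,000 trees, choosing node size, splitting rule, and features per split by cross-validation.

Evaluate it over repeated stratified 80/20 splits, then with entire clusters withheld. Your point mutants must stay with their parents, or the model gets credit for recognizing near-copies. Compare it with assigning each protein its closest assayed relative's activity. If neither does well, spread the order across sequence diversity.

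Otherwise, buy about twenty dissimilar candidates with probabilities above roughly 0.8 and four with lower scores. Treat 0.5 and below as low priority. A second model using the final 41 alignment positions can flag disagreements, but should not set the ranking. These cutoffs are provisional, as few predictions have been tested at the bench.

Once the genes are expressed, rinse the cells twice with HEPES, because phosphate over 100 µM disturbs detection. Give them 1 mM fluoroacetate for 24 hours at 37 °C, with chloroacetate in parallel to identify working enzymes that only dechlorinate. Add 40 µL of 400 µM xylenol orange, 250 µM zirconium, and 7.8 M HCl to 200 µL of supernatant. Read against matrix-matched standards within 15 minutes. A480/A540 over 1.8 indicates more than 100 µM fluoride, while under 1.2 is negative.

Verify positives by ion chromatography with purified protein and update the model. Do not assume they will attack more heavily fluorinated ditch contaminants.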